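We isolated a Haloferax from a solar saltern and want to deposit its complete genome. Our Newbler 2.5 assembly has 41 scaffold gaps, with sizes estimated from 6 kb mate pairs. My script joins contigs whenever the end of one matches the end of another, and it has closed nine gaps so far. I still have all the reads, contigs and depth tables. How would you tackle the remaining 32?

Your script may be discarding the contigs you need. When copies of an insertion sequence collapse into one contig, its tip can carry neighbouring DNA from a single copy. That end fits perfectly at one locus, while at the others the alignment stops early. Rework the gaps with local alignments.

First, take 1,000 bases from each side of every gap and run BLASTN against both strands of all contigs. Reasonable, though unoptimised, cutoffs are identity above 95% and an E-value below 1e-10 within the aligned segment.

Keep hits that point correctly into the gap, including those with a mismatching repeat tip. Contig depth divided by single-copy depth gives approximate copy number, which identifies the repeats. There is no established maximum tip length, so look at the alignments yourself. Finding the tip beside another gap supports the join. Continue searching from each new contig until you reach the opposite flank, letting a repeat serve several gaps.

Next, align each path and remove the disagreeing repeat tips before calling any consensus. The unique flank supplies those positions, because the tips belong elsewhere. Write every overlap once, since concatenating Newbler contigs can duplicate hundreds of bases.

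Then check all the joins, including your first nine. If a gap closes with or without an element, test the insertion first, because a target-site duplication can mimic a direct join that mapping will not expose. Compare added lengths with the mate-pair estimates. A deficit of one repeat length suggests a tandem, so map against two copies separated by 50 Ns. Properly spaced spanning pairs establish a tandem without locating it. An excess may mean that only one strain in the culture carries the insertion, so look for clipped reads from the empty site. Keep similar partial-depth alternatives as variants, unassigned to strains without further data.

Finally, remap the pairs, reconsider joins under about five reads if coverage is otherwise deep, and polish repeat interiors with uniquely anchored mates. Unsequenced stretches, ribosomal operons and long short-repeat arrays will still need bench work.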